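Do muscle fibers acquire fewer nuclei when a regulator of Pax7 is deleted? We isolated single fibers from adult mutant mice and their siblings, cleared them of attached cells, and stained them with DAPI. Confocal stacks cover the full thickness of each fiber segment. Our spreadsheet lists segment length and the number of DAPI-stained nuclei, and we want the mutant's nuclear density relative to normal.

Reading counts too quickly can confuse fainter labeling with fewer objects. If true density is N and detection probability is p, expected observed density is C = pN. Therefore:

C(mutant)/C(control) = [N(mutant)/N(control)] × [p(mutant)/p(control)].

The last factor drops below one when a mutation pushes the counted marker beneath the detection threshold. These counts, however, use DAPI, which binds DNA regardless of PAX7 expression. Both probabilities are close to one, so they cancel. Divide nuclei by segment length, average within each mouse, and take the ordinary ratio of genotype means.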